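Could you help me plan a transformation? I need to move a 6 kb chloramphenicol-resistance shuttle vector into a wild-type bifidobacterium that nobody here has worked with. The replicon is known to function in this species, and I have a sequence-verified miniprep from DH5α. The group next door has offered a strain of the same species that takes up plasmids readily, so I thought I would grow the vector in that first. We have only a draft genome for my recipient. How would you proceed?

Make your DNA in dam⁻ dcm⁻ E. coli, and set the neighbors' strain aside. Sharing a species name does not mean sharing a methylation pattern. Their strain could mark the vector in ways that protect nothing and leave you with fewer transformants than unmethylated DNA would. The size and frequency of that penalty are uncertain. Your DH5α miniprep is methylated too, so use it to transform the dam⁻ dcm⁻ host, then purify afresh.

Electroporate 100 µL of cold, washed cells with 0.5–1.5 µg, starting at 1.5 kV for about 5 ms in a 1 mm cuvette. Allow 2.5 hours of anaerobic recovery at 37°C before selecting.

Reconsider the offer only if methylome data show a match, or if their strain's plasmid outperforms the unmethylated preparation in your own recipient. Check that with equal DNA amounts, one cell batch, triplicates and a no-DNA control.

If colonies remain too scarce, remove the recipient's recognition sites from the vector, or make a donor from the recipient by disabling its restriction endonucleases while retaining its methyltransferase and specificity genes.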